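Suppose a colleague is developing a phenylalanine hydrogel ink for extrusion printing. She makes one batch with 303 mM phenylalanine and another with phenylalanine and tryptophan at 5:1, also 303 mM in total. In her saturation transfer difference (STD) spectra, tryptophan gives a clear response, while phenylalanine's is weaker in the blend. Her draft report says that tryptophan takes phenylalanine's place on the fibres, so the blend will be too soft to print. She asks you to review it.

In phenylalanine gels with amino acid additives, the gelator's STD drops in stiffer, softer and unchanged gels alike. Her spectra therefore cannot justify rejecting the ink. At this composition, tryptophan actually joins the rigid network and stiffens it, leaving less phenylalanine dissolved.

The most important repair is the control. Her blend contains one-sixth less phenylalanine than her reference, which could contribute to the drop. She should proceed as follows.

1. Make an additive-free gel at about 253 mM phenylalanine alongside a fresh blend, and age both for 24 hours in D₂O.
2. Measure dissolved phenylalanine by integrating its solution proton peaks against a coaxial standard, using a 10-second recycle delay.
3. At 298 K, saturate at 0 ppm for 0.25–6 seconds to obtain Isat, with 40 ppm giving I₀. Calculate STD = (I₀ − Isat)/I₀ and fit STD(t) = STDmax[1 − exp(−kt)]. Use the initial slope, STDmax × k, to limit relaxation and rebinding bias.
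4. Compare the gels. Slopes within about 10% mean that the original drop should be treated as dilution or noise. A lower slope with more dissolved phenylalanine calls for a test of softening. A lower slope without that increase makes net displacement unlikely.
5. Locate the tryptophan by carbon-13 cross-polarisation magic angle spinning on the wet gel, with 8.5 kHz spinning, 2 ms contact and a 20-second recycle delay. Broad tryptophan peaks, together with STD comparable to phenylalanine's, support incorporation. Separate crystals are rigid too, so look for extra powder diffraction reflections.
6. Measure both gels by rheology, since an additive can be incorporated without stiffening anything.

She should remove the displacement claim and keep the blend as a candidate, judging its firmness from the measured modulus.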